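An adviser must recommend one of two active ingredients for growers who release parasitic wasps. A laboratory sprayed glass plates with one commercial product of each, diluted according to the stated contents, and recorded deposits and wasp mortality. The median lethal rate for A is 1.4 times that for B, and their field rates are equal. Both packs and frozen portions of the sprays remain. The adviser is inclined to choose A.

**Could the gap arise even if the substances were equally toxic?**

Yes, because both curves depend on unverified labels. If pack A were 20% weak and pack B 12% strong, the apparent ratio would be 1.12 ÷ 0.80 = 1.4. Errors of this size are plausible, and accurate weighing and spraying leave them hidden.

**What should be done before choosing?**

Assay three representative portions per pack by validated chromatography against certified standards, checking recovery and agreement. Analyse the saved sprays too, using spiked controls stored with them to assess losses. Recalculate every rate as measured g/L × measured L/ha, refit both curves, and compare them with their uncertainty. If storage stability cannot be shown, repeat the test with freshly analysed sprays.

**Could a standard correction replace the analysis?**

No. Packs can err in either direction, and information on typical discrepancies is sparse. Without analysis, the adviser should obtain lot-specific certificates, describe the rates as nominal and treat so narrow a gap as insufficient grounds for preferring A.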